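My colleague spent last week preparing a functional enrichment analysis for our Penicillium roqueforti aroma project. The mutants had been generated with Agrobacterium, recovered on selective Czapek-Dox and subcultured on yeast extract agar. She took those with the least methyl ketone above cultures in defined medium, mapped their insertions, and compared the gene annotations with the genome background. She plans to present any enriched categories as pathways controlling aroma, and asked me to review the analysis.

The calculation is routine, but the input list may contain genes needed simply to grow in defined medium. Recovery on Czapek-Dox does not exclude them. Deficient transformants may live off the bacteria and untransformed mycelium around them, though that explanation is untested, and yeast extract would sustain them afterward. Nearly all would then score as low producers. When one strain in a hundred is a hit, they become about a hundredfold more common in the list, so amino acid biosynthesis could appear to control aroma.

Before interpreting categories, she should purify each hit from one spore and exclude bacterial contamination. She should then plate equal, washed inocula separately on rich agar, antibiotic-free Czapek-Dox and the assay medium, scoring spread and density against the parent a week later. Strains that need rich agar should receive pooled and then single nutrients, and ammonium instead of nitrate. Joint recovery of biomass and ketones points to a nutritional cause.

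She can then report each growth class and rerun the enrichment on hits with normal assay biomass.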